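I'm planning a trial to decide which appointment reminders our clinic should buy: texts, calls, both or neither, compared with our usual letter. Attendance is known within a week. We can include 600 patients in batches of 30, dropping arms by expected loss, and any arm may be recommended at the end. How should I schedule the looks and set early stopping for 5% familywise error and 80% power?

Begin with the fact that an option can leave the experiment and still win it. A rule that buys only information likely to change its mind may stop examining something that looks excellent by accident. This is probably why such dropping increases false positives: the accident never gets diluted. A good early run for phone calls, or a bad one for letters, could have your clinic paying for nothing. Even with all 600 patients and one unchanged final decision, error can exceed 5%.

So fix the first look before touching the stopping threshold. Simulate a single stage of 600, confirming adequate power with error below 5%. Add dropping, give every arm the same attendance, and enlarge the first stage by 30 at a time until error meets the target. Check power with a worthwhile improvement, saving each stage's expected gain and best decision in both scenarios. Replay those trials across values of C/Q, the stage cost divided by the loss from a wrong decision, stopping when gain is at most C/Q. Take the largest value meeting both targets, and validate it on new simulations.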